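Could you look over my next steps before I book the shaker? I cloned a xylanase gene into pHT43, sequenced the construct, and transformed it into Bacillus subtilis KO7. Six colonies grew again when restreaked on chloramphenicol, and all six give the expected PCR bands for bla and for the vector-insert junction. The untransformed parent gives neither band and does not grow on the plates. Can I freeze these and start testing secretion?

Yes, you can go ahead. Resistance and PCR would be misleading if the host chromosome already held pieces of the vector. That happens in WB800 and WB800N, which carry an integrated pBR322 derivative containing bla, the ColE1 origin and cat sequence. Those strains give backbone bands without being transformed, and a shuttle vector can recombine into the shared DNA to produce resistant cells with no free plasmid.

Your host is KO7, whose protease deletions are markerless. It has no such vector remnant, and your negative parent control agrees with that. The usual reading therefore holds, and you can treat these colonies as plasmid-bearing transformants.

1. Grow two or three of the restreaked clones with chloramphenicol and freeze glycerol stocks.
2. Start selective expression cultures, and induce them with IPTG during exponential growth.
3. Include an uninduced culture and an empty-vector control, since B. subtilis has xylanase activity of its own.
4. Sample the supernatants at several times, and compare them by activity assay and SDS-PAGE.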